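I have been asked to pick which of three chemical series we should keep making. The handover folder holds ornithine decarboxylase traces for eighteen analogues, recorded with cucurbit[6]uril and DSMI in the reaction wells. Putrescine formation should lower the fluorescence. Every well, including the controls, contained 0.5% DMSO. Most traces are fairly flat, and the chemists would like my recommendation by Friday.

Ordinarily I would rank slopes against the vehicle control, but that control has lost its signal too. DMSO pushes DSMI out of cucurbit[6]uril, halving fluorescence near 0.056% and leaving about a tenth here. Even useless analogues could look flat.

I need new reactions without reporter. I will dilute timed aliquots 100-fold into it, reaching 0.005% DMSO, and read promptly. That limit is approximate, so I will titrate the solvent first, confirm that diluted putrescine is detectable, and test each analogue without enzyme. Only the new rates can justify dropping a series.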